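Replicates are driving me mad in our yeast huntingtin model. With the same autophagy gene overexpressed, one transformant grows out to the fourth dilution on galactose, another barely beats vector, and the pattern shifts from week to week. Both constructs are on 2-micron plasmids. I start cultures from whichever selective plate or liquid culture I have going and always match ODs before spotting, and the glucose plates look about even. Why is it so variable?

The likeliest cause is 2-micron copy number, made worse by your mixed starting cultures. Copy number varies widely between transformants and drifts as they grow, and huntingtin toxicity depends steeply on dose. A clone with little huntingtin plasmid looks rescued whatever else it carries, and your autophagy gene's dose varies too. Matching ODs corrects none of this, and the glucose plates can't show it because huntingtin is off. The lasting fix is to integrate the huntingtin construct, verify one reliably toxic clone, and transform your gene or vector into that. Use a CEN plasmid for the gene if it gives enough expression.

Culture history probably explains much of the weekly shift. Cells from old plates, saturated cultures and fresh glucose cultures induce at different speeds, and starved cells already have autophagy running. Start from fresh transformants or freshly streaked frozen stocks, grow overnight in selective 2% raffinose, dilute to OD600 0.2, and spot after about two doublings. Never propagate from anything that has seen galactose, since that selects for escapers.

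The other possibility is that some clones have lost toxicity altogether, through loss of [PIN+] or contraction of the CAG repeat. Suspect this when a clone grows well every time.

To tell these apart, take your best and worst transformants through the standard preculture, along with six to eight fresh ones each for gene and vector. Spot them together, and induce a sample of each for six hours for blotting and, if tagged, microscopy. If the differences vanish, it was culture history. If growth tracks with weak huntingtin signal, it is dose. Bright but entirely diffuse signal suggests prion loss, and a smaller band suggests contraction. Add a filter trap, because aggregated protein can stay in the well and look like low expression.

Pay particular attention to the spread among vector transformants. If some of those also reach the fourth dilution, your best result may be an escaper. Believe the rescue when the whole group shifts at comparable huntingtin expression.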